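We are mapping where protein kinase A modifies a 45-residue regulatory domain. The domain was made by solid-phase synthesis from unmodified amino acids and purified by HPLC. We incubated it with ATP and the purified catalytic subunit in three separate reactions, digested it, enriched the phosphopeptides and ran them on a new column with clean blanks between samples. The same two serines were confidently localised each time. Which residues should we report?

A phosphopeptide peak arises when phosphate is attached to a residue at some point in the sample's history and the peptide survives digestion, enrichment and measurement. The spectrum records the position of the phosphate but not its source. We can therefore write the signal as S = K + H + C + R. Here K comes from the added kinase preparation, H from phosphorylation in an expression host, C from kinases purified along with the substrate, and R from carryover.

With a substrate expressed in bacteria, the last three terms can produce sporadic but convincing sites. Attribution then requires a reproducible rise above replicated substrate-plus-ATP controls. How often this matters varies between laboratories, so check it whenever you use such a preparation.

This domain, however, was chemically synthesised from unmodified amino acids. It has never been inside a cell, so H is zero. There was no lysate from which a kinase could be co-purified, so C is zero too. The clean blanks show that R is negligible. That leaves S = K, and the ordinary reading is correct.

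1. Search the spectra against the domain and the kinase, allowing phosphorylation of serine, threonine and tyrosine, so that any peptides from the enzyme are assigned properly.

2. Apply your normal false discovery threshold, and confirm that the fragment ions distinguish each serine from neighbouring candidates.

3. Combine the peptides covering each site, and record that both sites appeared in all three reactions.

4. Check coverage, since an unobserved stretch could contain another target.

5. Report both serines as phosphorylated in vitro by the protein kinase A preparation.

No further background experiment is needed for that conclusion. You would need occupancy measurements to say which serine is preferred, and cellular evidence to say that either is used in cells.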